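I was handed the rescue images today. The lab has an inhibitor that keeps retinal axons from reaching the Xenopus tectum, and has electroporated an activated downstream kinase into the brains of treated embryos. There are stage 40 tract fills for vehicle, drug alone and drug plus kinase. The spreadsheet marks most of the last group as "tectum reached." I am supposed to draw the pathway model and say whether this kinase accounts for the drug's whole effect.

My model depends on whether the rescue is complete, and "tectum reached" cannot tell me that. A few axons getting through would earn that label while many remained stuck at the mid-diencephalic turn. Angle and length would describe those same few. I need to know whether the tract stays thick.

I will set turn landmarks, edge rules and a search boundary on vehicle brains, then get the filenames masked. For each good fill, I will take the broadest width past the turn and divide it by the width at the turn, both measured across the axons. Complete arrest at the turn gets zero. Tracts ending earlier go in their own tally.

Vehicle brains should come out close to 1. If the kinase group lies between drug alone and vehicle, I will call the rescue partial and leave room for another branch, or for patchy electroporation. Even if it matches vehicle, I must check the raw widths and endings, because splayed fibers could disguise a remaining stall. I will not convert these ratios into percentages of axons rescued.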